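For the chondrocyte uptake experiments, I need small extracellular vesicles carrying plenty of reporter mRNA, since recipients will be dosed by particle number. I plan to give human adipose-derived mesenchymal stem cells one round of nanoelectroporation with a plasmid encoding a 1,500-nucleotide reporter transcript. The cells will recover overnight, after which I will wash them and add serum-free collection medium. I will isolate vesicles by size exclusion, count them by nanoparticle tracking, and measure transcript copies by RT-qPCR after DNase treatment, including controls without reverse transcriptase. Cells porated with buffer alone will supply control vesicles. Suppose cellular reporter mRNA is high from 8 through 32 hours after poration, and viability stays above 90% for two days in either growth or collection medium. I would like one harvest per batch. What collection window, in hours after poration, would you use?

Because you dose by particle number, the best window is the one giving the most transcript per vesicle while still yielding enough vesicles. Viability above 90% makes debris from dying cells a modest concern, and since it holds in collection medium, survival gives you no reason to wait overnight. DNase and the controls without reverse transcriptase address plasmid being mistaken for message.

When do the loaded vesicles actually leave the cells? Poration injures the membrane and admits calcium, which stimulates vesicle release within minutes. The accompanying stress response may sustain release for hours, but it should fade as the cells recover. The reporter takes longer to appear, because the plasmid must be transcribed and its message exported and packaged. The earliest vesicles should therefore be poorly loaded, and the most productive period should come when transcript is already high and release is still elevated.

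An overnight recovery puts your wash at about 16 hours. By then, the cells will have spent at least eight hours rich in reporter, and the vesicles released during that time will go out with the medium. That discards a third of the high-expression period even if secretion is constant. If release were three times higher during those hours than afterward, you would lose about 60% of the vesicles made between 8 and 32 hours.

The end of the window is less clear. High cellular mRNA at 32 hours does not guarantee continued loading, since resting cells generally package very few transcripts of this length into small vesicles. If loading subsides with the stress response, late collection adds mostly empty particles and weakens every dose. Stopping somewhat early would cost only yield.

Placing the limits takes experimental findings in this system, which are so far limited, because the cellular time course cannot supply them. In these cells after nanoelectroporation, the poorly loaded opening period tends to be brief. Vesicle mRNA is already rising by four hours, peaks near eight, and then falls quickly even though the cells remain full of transcript. Particle release peaks later, at around twelve hours. Recovery from the stress is a plausible reason for the fall, though it is unproven.

A wash at eight hours would therefore throw away some of your best material, while continuing to 24 would dilute the remainder. Since you care most about copies per particle, the harvest should come soon after the loading peak, once enough vesicles have accumulated.

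I would drop the overnight recovery and its wash, put both groups straight into serum-free collection medium, and collect from 0 to 12 hours. The timing may shift with your device and pulse settings, so on the first batch only, replace the medium on a spare well every four hours and measure copies per particle in each interval.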